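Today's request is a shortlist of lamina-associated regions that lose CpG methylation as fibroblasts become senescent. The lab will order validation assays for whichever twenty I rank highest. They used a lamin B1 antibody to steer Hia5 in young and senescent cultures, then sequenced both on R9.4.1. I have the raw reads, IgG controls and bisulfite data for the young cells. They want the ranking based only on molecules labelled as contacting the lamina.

Before ranking anything, I must get the CpG states from a hidden Markov model caller, either nanoHiMe or Nanopolish. Selecting lamina-contacting molecules means selecting for 6mA, and that is where Megalodon's all-context model misreads CpGs. If labelling changes with senescence, its errors could change too, and we might order assays for artefacts. Even Nanopolish, which knows nothing about 6mA, largely escapes this.

I'll feed nanoHiMe high-accuracy Guppy basecalls aligned by minimap2. If M counts CpG calls with log-likelihood ratios ≥ 1.5 and U counts those ≤ −1.5, my methylation fraction is M/(M + U).

To select molecules, I'll score 6mA separately in approximately 50-bp windows, starting at a cutoff of 32 and tuning for sensitivity and enrichment over IgG. Linking by read name and position then lets me rank regions by their fall in methylation.

I can't assume which way any remaining error points, and the evidence behind this choice is narrow. I'll check the young cells against bisulfite, inside and outside labelled domains, using signed differences alongside correlations.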